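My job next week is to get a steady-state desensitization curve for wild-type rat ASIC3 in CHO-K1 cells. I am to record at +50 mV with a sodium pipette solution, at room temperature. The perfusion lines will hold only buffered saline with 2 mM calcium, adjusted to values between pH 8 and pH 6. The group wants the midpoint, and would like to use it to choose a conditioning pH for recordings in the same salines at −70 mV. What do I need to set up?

The usual approach is to measure gating at one voltage and carry the answer over to another, and that goes wrong when the quantity is amiloride's effect on this curve. At 1 mM, the drug moves the midpoint roughly half a pH unit in the acidic direction at −70 mV, but hardly at all at +50 mV with internal sodium, probably because the shift depends on the pore. For that job I would need curves at both voltages.

My lines contain only saline, though. What fades with depolarization is the drug's effect, and drug-free desensitization is similar at the two voltages. One holding potential will do, so my steps are the ordinary ones.

1. I will check the pH of every solution at room temperature and keep calcium at 2 mM in all of them, since calcium affects the channel's pH sensitivity.

2. I will hold each cell at +50 mV in pH 8 and step briefly to pH 6, repeating until the reference peak is stable.

3. I will condition for 20 seconds at each of several values between pH 7.6 and 6.6, closely spaced where the response falls steeply, and follow each with a pH 6 test. One longer exposure near the midpoint will show whether the response has settled.

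4. Between trials I will return to pH 8 for full recovery, and repeat the reference step to track rundown.

5. I will divide each test peak by its neighboring reference peak. For each cell I will fit available fraction = 1 / (1 + 10^(n × (pH50 − pH))), where pH50 is the midpoint and n is the steepness, and then summarize the midpoints across cells.

I will record at +50 mV as requested and use that curve to pick the conditioning pH for the work at −70 mV.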